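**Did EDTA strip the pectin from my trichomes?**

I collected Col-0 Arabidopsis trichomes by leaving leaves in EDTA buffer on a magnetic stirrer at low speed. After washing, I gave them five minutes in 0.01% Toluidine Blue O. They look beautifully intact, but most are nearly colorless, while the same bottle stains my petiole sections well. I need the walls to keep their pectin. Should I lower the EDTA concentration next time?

**Best answer:** Colorless cells like these probably arise because mild stirring leaves the wall intact and slow to admit dye, although that mechanism is unproven. Bead-vortexed trichomes also encounter chelator, yet color within five minutes.

Before changing your EDTA, leave a fresh aliquot in the same stain for at least an hour, protected from light. Pinkish purple walls would mean your first incubation was too short. Put another aliquot in Ruthenium Red. Only if both that and the long stain are weak should you suspect extraction, which then needs chemical confirmation.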